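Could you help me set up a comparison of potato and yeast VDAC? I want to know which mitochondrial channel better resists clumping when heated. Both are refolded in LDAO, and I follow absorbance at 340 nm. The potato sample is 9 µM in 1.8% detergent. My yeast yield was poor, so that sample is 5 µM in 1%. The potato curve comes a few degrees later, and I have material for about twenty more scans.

Your gap could come from the sample recipes. Both contain about 8,600 detergent molecules per protein, but scaling protein and detergent up together can delay aggregation. The extra detergent seems to outweigh the extra protein, even when micelles far outnumber channels. That pattern has limited support across proteins, so measure it for VDAC.

Spend your first scans on two series with the potato channel. In one, keep LDAO at 1% and use 3, 5, 9 and 15 µM protein. In the other, pair 2.5, 5, 10 and 20 µM with 0.5, 1, 2 and 4% LDAO. Confirm folding by circular dichroism and check for oligomers, then heat at 1°C/min. Graph the midpoints against protein concentration. You need both series because a decline at constant detergent can coexist with a rise at constant ratio.

Pick a low concentration with good folding, a complete transition and linear trends. Use your remaining scans to compare independent refoldings of both species at exactly that protein concentration, detergent concentration and heating rate.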